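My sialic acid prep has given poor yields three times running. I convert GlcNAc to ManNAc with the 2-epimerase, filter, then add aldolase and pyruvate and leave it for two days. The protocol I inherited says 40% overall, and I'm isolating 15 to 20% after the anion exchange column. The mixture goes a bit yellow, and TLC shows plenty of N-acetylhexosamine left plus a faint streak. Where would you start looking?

I'd start with the filtration step. The epimerase equilibrium gives only about 20% ManNAc, so removing the enzyme before adding aldolase caps your yield at about what you are isolating. The leftover hexosamine is probably GlcNAc. The inherited 40% may have relied on epimerase remaining present, or on enriching or recycling the material.

Run both enzymes together so that ManNAc is replenished as it is consumed. Try 200 mM GlcNAc and 400 mM sodium pyruvate at pH 7.5 and 30 °C, with about 5 mM each of ATP and MgCl2 to activate the epimerase. Pyruvate can inhibit the epimerase, so add half initially and the rest after a day.

To confirm this quickly, split a filtered reaction and return fresh epimerase and ATP to one half. Compare sialic acid the next day by HPLC or proton NMR. If neither half makes much, test the aldolase on authentic ManNAc.

The yellowing and streak are probably minor pyruvate condensation or sugar degradation products, so use fresh pyruvate and keep the pH below 8. If crude conversion is good but recovery stays poor, check the column flow-through, because excess pyruvate competes for the resin and you may need a larger bed.

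Should the enzymes not work well together, start from commercial ManNAc with five equivalents of pyruvate, which usually gives well over 40%.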